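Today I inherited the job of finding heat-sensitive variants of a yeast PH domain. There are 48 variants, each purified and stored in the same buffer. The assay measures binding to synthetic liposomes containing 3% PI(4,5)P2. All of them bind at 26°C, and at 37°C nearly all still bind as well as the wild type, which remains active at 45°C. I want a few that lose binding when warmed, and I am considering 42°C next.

Binding data like these arise from the share of protein that is folded and its affinity for the lipid on offer. Before going hotter, I should ask whether heat could also supply something that hides a defect.

In living yeast it may. Certain boi1 mutants fail at 35°C but grow at 37°C, possibly because the cells raise their PI(4,5)P2 and so support a weakened PH domain. A growth screen would therefore need intermediate temperatures.

My tubes, however, hold purified protein and synthetic liposomes. The PI(4,5)P2 content is fixed at 3%, and there is no kinase or cell to change it. That compensation cannot occur, so I have no reason to search below 37°C for it.

I will go ahead at 42°C, with wild type, a no-liposome control and a matched 26°C set. I will express each variant's warm binding as a fraction of its cool binding, and repeat those that drop well below wild type. If too few do, I will step up toward 45°C.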